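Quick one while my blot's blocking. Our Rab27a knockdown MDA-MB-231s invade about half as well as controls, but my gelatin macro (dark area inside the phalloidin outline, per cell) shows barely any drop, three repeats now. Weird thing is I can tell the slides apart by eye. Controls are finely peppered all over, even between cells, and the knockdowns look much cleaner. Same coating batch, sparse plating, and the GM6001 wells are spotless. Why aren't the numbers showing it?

Your macro is probably discarding the phenotype. It only counts loss beneath cells, while the difference you see extends between them, and the two can change by very different amounts. With one coating batch and spotless GM6001 wells, that peppering is very likely real metalloproteinase activity.

There are three explanations worth considering:

- My best bet is protease released on vesicles. Rab27a supports exosome secretion, and exosomes can carry MT1-MMP, so knockdown could reduce distant degradation while largely sparing that beneath cells.
- Controls may move more and leave their holes behind, as MDA-MB-231s are quite motile. Track both lines on the same gelatin, since speed depends on substrate, say every 10 minutes for 16 hours. If controls are no faster, extra travel is unlikely to explain it, but also check whether dots appear where no cell has been. If movement is responsible, shorten the assay to 4 to 6 hours.
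- The finest dots may also fall below your threshold or minimum particle size. Overlay the mask on a raw image and adjust it if they are missed.

Start by reanalysing your three repeats blind. Correct uneven illumination, set a threshold that matches manual counts and leaves GM6001 fields (ideally also a cell-free well) essentially blank, and apply the same rule throughout. Report the percentage of cells degrading, spots inside outlines per degrading cell, and spots outside them per cell-free area, using degraded area where spots merge. Keep these separate, because a total understates whichever changes more. Match density and incubation time, as the outside measure doesn't correct for cell number. Check that the macro isn't using the peppered area as its intact reference, and keep experiments as your replicates. If your images are tight crops, take new fields from the slides, chosen by DAPI.

To test for released activity, collect serum-free medium for 24 hours from equal cell numbers, checking viability. Clear it at 300 g and 2,000 g, then put it on cell-free gelatin overnight, with and without GM6001. If it is active, pellet large vesicles at 10,000 g and small ones at 100,000 g, and compare both with the supernatant. Concentrate the medium before trusting a negative result.

Rescuing the knockdown with control vesicles would help link this to invasion, and a second hairpin or Rab27a re-expression would confirm specificity. Since you're blotting anyway, save some pellet for MT1-MMP and CD63, and stain the distant dots for both.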